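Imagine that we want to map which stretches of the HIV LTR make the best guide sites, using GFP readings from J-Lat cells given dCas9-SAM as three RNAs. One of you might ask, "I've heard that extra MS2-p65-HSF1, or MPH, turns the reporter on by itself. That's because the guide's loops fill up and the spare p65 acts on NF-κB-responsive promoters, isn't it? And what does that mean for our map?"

Excess MPH can indeed activate this reporter without a targeting guide, so useless sites could appear active on your map. Your explanation is possible but unproven, and the reporter may just be unusually sensitive. Either way, you do the same thing at the bench. Begin with dCas9-VP64, MPH and guide in mass proportions of 0.8 to 0.00625 to 1. Run a scrambled MS2-loop guide at identical proportions and dose. If it reads above untreated cells, turn down MPH first. Then draw your map from each guide's gain over that scrambled control.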